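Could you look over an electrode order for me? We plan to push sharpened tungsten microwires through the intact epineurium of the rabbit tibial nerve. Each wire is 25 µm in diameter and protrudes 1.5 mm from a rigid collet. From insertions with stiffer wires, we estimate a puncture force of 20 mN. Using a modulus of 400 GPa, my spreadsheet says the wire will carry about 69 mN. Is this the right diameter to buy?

I would buy thicker wire. Your 69 mN assumes that the nerve holds the point in place, giving an effective length factor of K = 0.7. Even a sharpened wire can skid over the curved sheath or push the nerve sideways, so plan for an unrestrained tip.

First, recalculate the buckling load, P = π²EI/(KL)², with K = 2. Here E is the modulus, L is the exposed length, and I = πd⁴/64 for diameter d. Your wire then carries only about 8.4 mN, less than half the puncture force F.

Second, solve for the diameter using d = [64F(KL)²/(π³E)]^(1/4). This gives 31 µm before any margin. Confirm F at that diameter with short stubs, since wires that buckle record only the easy entries.

Third, allow separately for force scatter and wire tolerance. If F holds, doubling the load capacity takes about 37 µm. Should that be too damaging, reduce the protrusion and keep K = 2.

Direct evidence is limited to excised ganglia, so check with force recordings and video on fresh nerve at your working angle. A secured, flat phantom could conceal the slipping.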